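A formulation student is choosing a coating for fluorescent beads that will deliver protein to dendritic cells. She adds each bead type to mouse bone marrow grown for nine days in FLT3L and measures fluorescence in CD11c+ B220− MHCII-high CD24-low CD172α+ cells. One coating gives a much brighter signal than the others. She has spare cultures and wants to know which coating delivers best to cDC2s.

**1. Does the brightest signal identify the best coating?**

It may not. Half or more of this gate can be CD115+ CX3CR1+ precursors of the DC lineage. They engulf far more beads than cDC2s but prime naive T cells poorly, so the winning coating may simply load precursors best.

**2. How should she repeat the measurement?**

She should incubate with beads at 37°C and 4°C, then stain with CD115, CX3CR1 and CD83 added to her panel, working cold to preserve CD115. Within her existing gate, fluorescence-minus-one controls define CD115− CX3CR1− cDC2s and double-positive precursors. She should rank coatings by the signal above the cold control in double-negative cells, reading CD83− immature and CD83+ mature cells separately. Modest uptake is normal for cDC2s.

**3. Why record subset frequencies for every coating?**

Precursor abundance is not well established across laboratories, so she needs her own figures. Also, overnight exposure to beads carrying CpG or contaminating LPS could deplete precursors, lowering the overall signal even if delivery to each cDC2 stayed the same.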